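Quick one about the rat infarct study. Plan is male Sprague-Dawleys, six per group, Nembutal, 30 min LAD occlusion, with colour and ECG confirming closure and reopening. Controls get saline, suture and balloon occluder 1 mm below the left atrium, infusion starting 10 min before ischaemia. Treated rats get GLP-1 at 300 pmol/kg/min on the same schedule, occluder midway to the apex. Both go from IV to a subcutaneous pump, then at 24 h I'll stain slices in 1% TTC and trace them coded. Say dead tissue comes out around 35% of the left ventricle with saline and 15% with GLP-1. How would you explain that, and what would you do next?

Infarct size as a share of the left ventricle is the product of two quantities: how much muscle loses its blood supply, and what fraction of that muscle dies. GLP-1 could plausibly reduce the second, but the occluder position sets the first, and it differs systematically between these groups.

An occluder 1 mm below the left atrium closes the artery proximally, typically putting roughly 45 to 55% of the ventricle at risk. One midway to the apex spares the upper branches and might put roughly 20 to 30% at risk. If about two thirds of the ischaemic muscle dies in both groups, territories of 52% and 23% give infarcts of about 35% and 15%. Placement alone is therefore large enough to produce the whole result. Ordinary variation in coronary anatomy would add scatter, whereas this difference favours every treated animal.

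The existing checks cannot separate the explanations. Colour and ECG confirm that ischaemia and reperfusion occurred, but do not quantify the territory. TTC distinguishes living from dead tissue, so salvaged muscle looks the same as muscle that was never ischaemic. Coded tracing would simply measure the biased difference accurately.

The likeliest explanation is that much or all of the reduction comes from the more distal occlusion, leaving any protection by GLP-1 undetermined. The next step is to use the same landmark in both groups, with treatment randomised and concealed from the surgeon. The suture should stay in place so that at 24 hours the artery can be reoccluded and Evans blue infused before TTC staining. Infarct should then be reported as a percentage of the area at risk, alongside area at risk as a percentage of the ventricle. Normalising alone would not fully rescue the original design, because small territories can infarct proportionally less. Smaller infarcts within comparable areas at risk would support protection.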